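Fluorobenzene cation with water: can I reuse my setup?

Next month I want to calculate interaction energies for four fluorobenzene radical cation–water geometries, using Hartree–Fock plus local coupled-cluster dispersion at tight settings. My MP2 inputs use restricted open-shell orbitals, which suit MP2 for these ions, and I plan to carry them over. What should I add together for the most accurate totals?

MP2's preference doesn't carry over to HFLD. For these complexes, an unrestricted (UHF) reference energy averages about 0.3 kcal/mol less error than restricted open-shell. Only dispersion needs restricted orbitals, so add dispersion from quasi-restricted orbitals to the counterpoise-corrected UHF interaction energy.

Look at ⟨S²⟩ for the cation and complexes, since bad contamination can put UHF last, though the evidence is meager. Whatever you see, check one geometry against converged CCSD(T) with UHF and both restricted references. Use UHF if it's close enough, unless a restricted total is clearly closer.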